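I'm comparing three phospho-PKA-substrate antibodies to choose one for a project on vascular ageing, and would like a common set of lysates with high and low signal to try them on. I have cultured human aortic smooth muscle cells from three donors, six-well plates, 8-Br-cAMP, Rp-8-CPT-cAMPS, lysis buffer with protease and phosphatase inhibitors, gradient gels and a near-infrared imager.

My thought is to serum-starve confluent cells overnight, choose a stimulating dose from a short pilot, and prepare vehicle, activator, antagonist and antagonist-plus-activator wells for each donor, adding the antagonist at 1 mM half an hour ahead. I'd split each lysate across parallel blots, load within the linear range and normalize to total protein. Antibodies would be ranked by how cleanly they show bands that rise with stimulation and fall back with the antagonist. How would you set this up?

For choosing an antibody, you need lysates that differ substantially in PKA phosphorylation and are identical across blots, and your design should supply both.

The antagonist is the component most likely to have side effects. At 1 mM, Rp-8-CPT-cAMPS may affect other cyclic nucleotide targets, including PKG and phosphodiesterases, while 8-Br-cAMP can engage Epac and, at high doses, PKG. That would matter if you were assigning a cellular response specifically to PKA. Here all three antibodies see the same material, and motif antibodies cannot tell which kinase phosphorylated a shared site anyway. Your antagonist-only wells should expose any unexpected stimulation, so I see little risk of a distorted ranking.

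Because the two analogues compete, a large activator dose could leave reversal incomplete. However, the antagonist is the more lipophilic compound and has a half-hour head start, and your pilot will show where the response is clear without being saturated. Even partial reversal would allow a comparison. Overnight starvation alters smooth muscle signalling, but it usefully lowers the activity of Akt and related kinases whose sites resemble PKA's. Phosphatase inhibitors preserve those unrelated sites too, which gives you a fair test of each antibody's background. Donor differences are handled by comparing within each donor, and total protein normalization avoids relying on a housekeeping band.

I would run it as you describe, with the four conditions on one plate per donor, the stimulating dose taken from your pilot and each lysate split across the three blots. Choose the antibody whose bands rise and fall back most cleanly in all three donors.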